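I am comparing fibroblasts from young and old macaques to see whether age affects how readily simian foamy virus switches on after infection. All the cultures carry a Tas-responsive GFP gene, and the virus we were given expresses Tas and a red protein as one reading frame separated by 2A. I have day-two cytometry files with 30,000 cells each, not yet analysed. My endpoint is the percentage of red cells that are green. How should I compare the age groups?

That percentage will probably be high at both ages, whatever age does. Your cells become red only by making Tas, so an infection that fails to switch on vanishes from the count. From your existing files, compare red titers at matched input, and describe them as active infections. Suppression would appear there, although reduced entry or integration could look the same.

For the question you actually asked, obtain a reporter whose red protein has its own constitutive promoter. Be ready for roughly nine in ten red cells to lack GFP, even in permissive cultures, because silent and defective genomes now become visible. This expectation comes from just one human cell system, so try a low dose on fibroblasts of each age first.

Use that run to find f, the red fraction, and p, the share of red cells that are green. Then collect k/(f × p) cells for k double positives. If f = 0.01 and p = 0.1, getting 300 takes 300,000 cells, whereas your present file size would provide about 30. Compare both titer and share, treating each animal as one replicate.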